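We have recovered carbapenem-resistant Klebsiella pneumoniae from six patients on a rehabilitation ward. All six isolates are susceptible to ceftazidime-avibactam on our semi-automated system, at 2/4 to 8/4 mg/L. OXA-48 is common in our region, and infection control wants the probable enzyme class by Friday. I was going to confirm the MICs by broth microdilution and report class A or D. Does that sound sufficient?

It would leave class B unresolved. These enzymes require zinc, and both methods use media in which some active producers appear susceptible. Depending on the collection, expect anywhere from almost no carriers to about a quarter to look this way.

1. Most importantly, test every isolate for NDM, VIM and IMP alongside KPC and OXA-48-like genes. Meanwhile, report class B as less likely but still possible.
2. If a class B gene appears, alert the treating doctors and mark the susceptibility result as unreliable.
3. Establish whether the enzyme works, because a damaged gene also gives susceptibility. Hold 10 µg meropenem disks in broth suspensions with and without 5 mM EDTA for four hours, then incubate them overnight on susceptible E. coli. If the plain suspension inactivates meropenem and EDTA adds at least 5 mm to the zone, a metalloenzyme is active. Coexisting OXA-48 can hide this.
4. For active producers, compare replicate MICs with and without zinc sulfate at several additions spanning 0.07–0.17 mM, including control strains and growth controls. Evidence for this is thin, so keep these MICs off patient reports. Unchanged susceptibility does not exclude class B.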